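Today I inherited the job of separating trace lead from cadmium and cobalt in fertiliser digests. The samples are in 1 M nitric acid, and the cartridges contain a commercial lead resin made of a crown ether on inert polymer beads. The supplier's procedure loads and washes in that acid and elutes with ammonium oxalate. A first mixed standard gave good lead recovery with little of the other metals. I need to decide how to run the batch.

I will follow the supplier's procedure and take the standard's recovery at face value. I would hesitate if the sorbent were an immobilised aptamer. In dilute buffer, DNA sorbents retain divalent metals regardless of sequence, so good recovery can be mistaken for recognition. That is when loading and washing in 5 mM MgCl₂ at pH 6.0, beside a control DNA cartridge, earns its place. My beads hold a crown ether and work in strong acid. They have no DNA backbone to mask and no sequence effect to prove, and replacing the acid would take away the nitrate that helps extract the lead.

My steps are therefore the ordinary ones.

1. I will estimate the lead in each aliquot and keep it well below the stated capacity.
2. I will condition each cartridge with the recommended volume of 1 M nitric acid.
3. I will load a measured volume of digest at the specified flow rate and save the flow-through.
4. I will wash with the prescribed amount of the same acid, collecting that separately.
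5. I will elute with ammonium oxalate as directed and record the volume.
6. I will measure lead, cadmium and cobalt against standards matched to each solution.

A procedural blank, a spiked digest and a reference material will go through with the batch. For standards, recovery in percent is 100 × concentration × fraction volume / mass loaded. For the spiked digest, I will first subtract what the unspiked sample contributes.

If lead turns up in the flow-through, I will look at overloading, flow rate and the interferences the supplier lists, particularly potassium in these samples. If it is missing from every fraction, I will collect more eluate. Provided the checks meet our usual limits, I can report the batch without changing the medium.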